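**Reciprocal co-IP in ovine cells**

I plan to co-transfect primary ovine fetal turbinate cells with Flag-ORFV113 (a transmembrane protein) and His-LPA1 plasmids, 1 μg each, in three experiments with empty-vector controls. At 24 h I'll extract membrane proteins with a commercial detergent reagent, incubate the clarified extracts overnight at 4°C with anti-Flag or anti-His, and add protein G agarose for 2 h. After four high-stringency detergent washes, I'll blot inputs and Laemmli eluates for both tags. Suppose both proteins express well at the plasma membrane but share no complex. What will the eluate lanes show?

Two overexpressed membrane proteins could come down together through stickiness or a shared scrap of membrane. To give a convincing partner band, though, that association would have to survive detergent extraction, clarification and four stringent washes. Sharing a membrane rarely achieves that if solubilization is adequate, so I'd expect a trace at most on long exposures.

The antibody is a more likely source of extra bands. It isn't crosslinked to the protein G, so reducing Laemmli buffer will release heavy and light chains at about 50 and 25 kDa. LPA1, roughly 41 kDa before glycosylation, can run near the heavy chain. A secondary that recognizes the IP antibody will show these bands in your empty-vector lanes too, which identifies them, and a secondary specific for native IgG will largely remove them.

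Heating the eluates can also aggregate a seven-transmembrane receptor and weaken its band. Your anti-His pull-down would reveal this, and eluting at about 37–50°C usually avoids it.

With no complex, expect each eluate to contain its own bait and essentially no partner. The anti-Flag eluate will show Flag-ORFV113 without His-LPA1, and the anti-His eluate will show His-LPA1 without Flag-ORFV113. Both will appear in the co-transfected inputs, while empty-vector eluates will show only background, including any antibody chains.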